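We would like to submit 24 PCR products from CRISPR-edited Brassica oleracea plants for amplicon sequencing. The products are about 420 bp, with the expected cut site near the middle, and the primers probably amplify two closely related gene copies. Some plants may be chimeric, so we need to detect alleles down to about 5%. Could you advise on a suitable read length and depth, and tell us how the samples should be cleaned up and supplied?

We recommend Illumina 2 × 300 bp reads, aiming for 20,000 read pairs per sample. This gives ample overlap across the cut site, although 2 × 250 also works if insertions are small. With two copies amplifying equally, an allele at 5% of one copy gives about 500 reads. All 24 samples fit on a small or shared run.

Before submitting, check that the amplicon contains differences between the copies, well away from the cut site, so reads can be assigned after a deletion. If it doesn't, move the primers or make them copy-specific. Include an unedited plant of the same line to establish background errors.

Use a proofreading polymerase, 20–50 ng of genomic DNA and about 25 cycles, since overcycling creates hybrids between the copies. Primers with Illumina adapter tails allow indexing by PCR, while existing untailed products need adapter ligation, so please specify which you have.

Clean up with 0.8× magnetic beads or a column. Avoid cutting out the band, which can discard deletion alleles. As a guide, supply 25 µL at 20 ng/µL, measured by Qubit, in 10 mM Tris, chilled in a well-sealed plate. Enclose a gel image, sample sheet, and the primer, guide and both reference sequences.

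CRISPResso2 can analyse both copies together. For suspected chimeras, pool several leaves, since one punch can miss a sector.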